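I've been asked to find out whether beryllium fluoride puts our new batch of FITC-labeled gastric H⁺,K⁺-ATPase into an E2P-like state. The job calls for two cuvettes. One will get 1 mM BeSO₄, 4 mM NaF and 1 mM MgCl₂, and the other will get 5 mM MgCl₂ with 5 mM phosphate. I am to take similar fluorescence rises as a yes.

Can I trust the dye here? I would hesitate with aluminum fluoride, whose oversized dimming of this preparation is more plausibly interference than a distinct state. But neither cuvette contains aluminum, and fluoride's presence alone is no reason to discard a trace.

Beryllium fluoride and true phosphorylation each raise the signal by roughly 7–8%, so the phosphate cuvette already supplies the right reference. I'll record steady baselines, add the ligands, correct for dilution and compare percentage changes. If the rises agree, I'll report an E2P-like state.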